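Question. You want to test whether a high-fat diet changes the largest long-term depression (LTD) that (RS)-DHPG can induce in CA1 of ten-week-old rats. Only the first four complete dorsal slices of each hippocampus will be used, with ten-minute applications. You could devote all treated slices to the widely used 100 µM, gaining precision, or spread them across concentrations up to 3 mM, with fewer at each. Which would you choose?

Model answer. Variation along the hippocampal axis could swamp a dietary effect, but slice origin is fixed.

The first design treats a popular dose as a maximal one. Unless the measured response has stopped rising there, it reflects potency as well as capacity, and replication only sharpens an estimate of the mixture.

It happens that 100 µM, though nearly saturating in receptor assays, produces roughly half-maximal LTD in adult rat CA1. The reason is unknown. With an EC50 near 120 µM in dorsal slices (70 µM in ventral), it lies on the steep part of the curve. Both maxima would be underestimated, and a diet that altered only sensitivity would seem to alter capacity.

The second design is better, because the largest dorsal LTD requires about 1 mM, with 3 mM to confirm the plateau. Allocate each rat's slices to vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM. Use the eighth to test whether mGlu1 and mGlu5 antagonists together prevent the top dose's effect. Fit a Hill curve for each diet, require similar LTD at the two highest doses, and test maxima and EC50 values separately.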